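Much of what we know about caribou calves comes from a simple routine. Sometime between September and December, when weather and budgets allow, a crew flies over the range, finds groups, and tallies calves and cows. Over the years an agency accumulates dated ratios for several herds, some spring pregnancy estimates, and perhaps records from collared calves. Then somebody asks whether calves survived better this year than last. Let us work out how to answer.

The observed calf:cow ratio can go up during autumn while calves are dying. Mothers may join conspicuous groups later than other cows, so you cannot assume a late survey errs low. The evidence is observational, comes from one region, and leaves that mechanism untested, so consult your own records.

First, fit ratio = intercept + b × day of year + c × year, with a random intercept for herd. Fit growth and decline separately, and make sure date and year can be told apart.

Second, pick a reference day inside your sampled range. Calculate adjusted ratio = observed ratio − b × (survey day − reference day).

Third, and this matters most, redo the comparison at both confidence limits of b, even when it is nonsignificant, and include sampling error. Without local history, try scenarios from a slight fall to about fifteen extra calves per 100 cows monthly, with around ten for growing herds and one or two for declining ones. If timing and sampling could explain your difference, no survival change is established.

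Fourth, to obtain survival, divide adjusted calves per cow by the spring proportion of cows pregnant or with calves. This assumes few cows die, and overlooking barren cows in spring pushes the estimate down.

Finally, check against collared calves followed to the same date. Later-born calves tend to fare worse, so collaring only early ones flatters survival. Fit a Cox model with collaring date standing in for birth date, predict survival for each birth date, and weight by the herd's birth-date distribution. Expect only partial agreement, with collars tending to read higher.

When survey dates match, you can skip the date adjustment, although grouping may still differ between years. Never carry these slopes outside autumn or into counts that find nearly every animal.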